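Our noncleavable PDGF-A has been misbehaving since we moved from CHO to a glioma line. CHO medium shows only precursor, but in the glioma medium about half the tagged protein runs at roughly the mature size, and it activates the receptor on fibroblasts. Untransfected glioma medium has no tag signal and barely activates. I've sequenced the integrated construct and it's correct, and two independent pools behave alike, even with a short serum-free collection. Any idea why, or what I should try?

Most likely a glioma protease that CHO lacks is cutting at remaining basic residues near your mutated site or at a backup site. The short serum-free collection points to cleavage during secretion or at the cell surface. Scan the whole precursor, including the mature domain, for minimal convertase motifs (RXXR). These are only candidates, but a nearby cut could pass for normal mature protein.

Incubate CHO-made precursor with untransfected glioma cells and, separately, their cell-free medium, then run a reducing blot. Cleavage in medium means a secreted protease, cleavage only with cells suggests a surface one, and neither suggests intracellular processing. In parallel, treat your pools with decanoyl-RVKR-CMK (25 µM, convertases), aprotinin (10 µg/ml, plasmin-like proteases) or GM6001 (10 µM, metalloproteases).

For a lasting fix, remove any remaining basic residues at the junction and mutate candidate backup sites, confirming secretion and processing in glioma medium. If cleavage persists, map the new N-terminus by mass spectrometry and mutate there. Recheck activity afterwards, since heterodimers with endogenous PDGF could still signal. Meanwhile, use CHO-made precursor where possible, and don't credit the glioma medium's activity to the precursor.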